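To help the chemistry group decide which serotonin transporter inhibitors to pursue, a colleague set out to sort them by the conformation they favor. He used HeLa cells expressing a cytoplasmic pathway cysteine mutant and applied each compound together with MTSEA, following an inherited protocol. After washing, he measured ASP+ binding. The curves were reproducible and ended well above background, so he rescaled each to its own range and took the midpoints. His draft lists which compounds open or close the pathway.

The classification is premature because nothing shows that MTSEA had adequate access to the cytoplasm. Loss of binding is the product of how many transporters react and how much each is affected. Millimolar MTSEA can leave many unreacted when permeabilization is insufficient. Rescaling hides that warning, and the midpoints may then reflect passage into the cell. Ligand effects can be only twofold or threefold, so this error could change which compounds go forward.

The work should be repeated in this order.

1. He should measure plasma membrane fluorescence with 10 μM ASP+, omitting intracellular signal and subtracting a 10 μM fluoxetine blank. An uptake assay would fail once the cells were opened.

2. Before adding any test compound, he should vary digitonin from none to past 25 μg/mL, running a five-minute series of 1 μM to 5 mM MTSEA at every dose. After washing, each series should be compared with cells exposed to that detergent dose alone.

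3. He should settle on the least digitonin that gives maximal inhibition with binding preserved. In detergent-only cells, APP+ accumulation should nearly vanish while a strong ASP+ outline persists. Everything downstream rests on this choice, and no dose is established for all systems. A curve may be fitted with a raised floor only if further detergent and further reagent both fail to lower it.

4. He should confirm at this dose that the parent transporter without the cysteine reacts much more slowly.

5. He should convert the new molar IC50 values into rate constants with k = ln(2)/(t × IC50), where t is 300 seconds.

6. He can then include each compound during modification alone and wash into a shared assay buffer. Fluoxetine, which should slow the reaction, and serotonin with NaCl, which should accelerate it, provide checks.

The chemists should receive each rate relative to the compound-free rate. Ratios above one suggest a more open cytoplasmic pathway, and ratios below one suggest a more closed one.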